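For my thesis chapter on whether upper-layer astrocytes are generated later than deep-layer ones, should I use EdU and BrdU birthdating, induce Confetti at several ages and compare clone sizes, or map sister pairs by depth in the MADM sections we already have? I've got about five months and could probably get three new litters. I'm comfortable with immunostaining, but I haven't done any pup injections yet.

Use thymidine analogue birthdating, with your MADM sections as supporting evidence. It measures timing directly and fits five months. Confetti clone size mixes timing with division rate and survival, while MADM pairs show where sisters settled, without dating them. Even touching sisters needn't be newly born, because some seem to stay together after division ends, so their depths can't tell you which layers divided last.

1. Start scoring MADM depth now, while you arrange breeding and approvals. Get trained in subcutaneous pup injections, which are quick to learn with a 30-gauge needle and about 10 µl per gram.

2. Split each litter between two schedules, EdU at P2 with BrdU at P6, and EdU at P6 with BrdU at P10. Typical doses are 10 to 25 mg/kg EdU and 50 mg/kg BrdU. The shared age checks that both labels agree.

3. Collect at P21 and stain for Sox9, with DAPI to define layers. Use the MoBU-1 BrdU antibody, because many others recognise EdU, and verify it on EdU-only tissue.

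4. Count the labelled fraction of astrocytes in upper and deep layers, blind, and test for an age-by-layer interaction with animals as replicates.

Astrocytes keep dividing locally and dilute early label, so frame the result as when each layer's astrocytes were proliferating. A shift towards upper layers with later pulses would support your hypothesis. If double staining gives trouble in the first litter, switch to EdU alone, one age per pup.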